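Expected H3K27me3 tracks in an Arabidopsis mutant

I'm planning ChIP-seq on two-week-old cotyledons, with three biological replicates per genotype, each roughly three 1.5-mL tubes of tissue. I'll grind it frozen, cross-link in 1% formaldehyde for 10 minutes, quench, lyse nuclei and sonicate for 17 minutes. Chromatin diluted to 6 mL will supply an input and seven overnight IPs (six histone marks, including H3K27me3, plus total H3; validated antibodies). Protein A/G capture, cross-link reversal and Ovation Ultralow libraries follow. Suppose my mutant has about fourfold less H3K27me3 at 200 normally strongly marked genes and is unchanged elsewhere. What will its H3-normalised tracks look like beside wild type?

Let's work out whether seven IPs exhaust the chromatin. Three tubes of cotyledons give us very roughly a gram of tissue, containing on the order of ten million nuclei. At about 0.3 pg per 2C nucleus, and more after endoreduplication, that is several micrograms of DNA. Even if we lose two thirds and split the rest eight ways, each IP gets roughly 100–300 ng, or around a million genome copies.

If the H3K27me3 IP recovers a few percent, we have several nanograms, against the nanogram or less that an ultralow-input kit can use. Each strongly marked locus supplies thousands of independent fragments even after a fourfold drop, and total H3 should yield more still. We would need losses one or two orders of magnitude worse before poor complexity threatened so large a change across whole genes.

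Next we ask whether scaling could hide the loss. Dividing by H3 corrects for nucleosome occupancy but would not rescue a global change in the mark. Here, though, only 200 of several thousand marked genes change. If they carry roughly 5–10% of the signal, losing three quarters of it raises everything else by about 4–8% after depth normalisation. Our fourfold drop becomes about 3.7- to 3.9-fold. Limiting antibody would change little, since these loci compete against nearly the same pool of marked chromatin in both genotypes.

Finally, background puts a floor under the tracks. If it contributes a tenth of the wild-type height at a strong domain, the mutant falls to about a third instead of a quarter, which is still obvious.

So we should see the same domains in the same places, with those 200 genes reproducibly about three- to fourfold lower in the mutant, a log2 difference of roughly −1.5 to −2, and generally retaining some enrichment. Elsewhere, the tracks should nearly overlie wild type. The plan should work as described.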